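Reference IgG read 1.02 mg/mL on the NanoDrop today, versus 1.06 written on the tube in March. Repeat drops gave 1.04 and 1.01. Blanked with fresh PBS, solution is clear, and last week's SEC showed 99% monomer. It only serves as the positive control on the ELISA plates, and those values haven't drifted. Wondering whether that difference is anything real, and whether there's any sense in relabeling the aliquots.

That difference isn't anything to act on, and I'll leave the labels as they are. Today's three readings average 1.02 mg/mL, about 3.5% below the March value. They span 0.03 mg/mL among themselves, nearly as much as the 0.04 gap I'm trying to explain, and a few percent between sessions months apart is ordinary for a NanoDrop. The March number had its own measurement error too, so there's no reason to treat it as exact.

Everything else says the antibody is fine. The solution is clear, SEC shows 99% monomer, and the ELISA values are steady, which is the measure that matters for a positive control. Even if the whole difference were real, a nominal 1 µg/mL dilution would be about 0.97 µg/mL, well within normal plate variation. Relabeling would only introduce a small change in the dilution and leave two concentrations in the records for one lot.

I'll keep calculating from 1.06 mg/mL and put today's readings in the notebook with the date, the PBS blank and the SEC result. It's worth noting the instrument setting as well, since the IgG option and the generic 1 Abs = 1 mg/mL option give answers nearly 40% apart and could cause a false alarm next time.

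I'd only look again if the control started trending across several runs, the solution turned cloudy, or the concentration read more than about 10% off the label. In that case, I'd run a fresh aliquot beside the working one on the same plate to see whether the problem was just that tube. For now, it goes on the next plate at the usual dilution.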